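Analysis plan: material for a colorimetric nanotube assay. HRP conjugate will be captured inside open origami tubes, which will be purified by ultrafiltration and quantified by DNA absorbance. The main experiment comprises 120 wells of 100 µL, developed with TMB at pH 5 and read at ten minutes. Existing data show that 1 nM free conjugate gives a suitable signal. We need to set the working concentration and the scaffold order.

The stock concentration refers to DNA, while the target signal refers to free enzyme, so dosing both at 1 nM need not give equal colour. Per mole of origami, open tubes at pH 5 can be about fivefold less active with oPD and weaker still with TMB, even with four capture strands. Their occupancy is unknown, so empty tubes may contribute. Well-loaded closed cages can instead approach ten times the free turnover with ABTS at pH 7.5. Findings are mixed for untested reasons, so our own pilot will set the quantities.

1. We will make three independent loadings, using four capture strands because a single strand can lower the rate.

2. Tubes without capture strands will undergo identical loading and purification. Appreciable activity in this control will prompt further purification, since a little unbound HRP can dominate the signal.

3. We will assay loaded tubes at 0.1, 0.3, 1, 5, 10, 20 and 40 nM. The reference will be 1 nM free conjugate plus empty origami unable to capture it. TMB, peroxide, pH, salts and solvent will match throughout.

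4. For each loading, we will use blank-corrected initial slopes in the linear range to calculate r = (tube slope/tube concentration)/(free slope/free concentration), and report its mean and spread.

5. The working concentration will be 1 nM divided by r. No occupancy correction will follow, because r includes it. We will confirm the colour at ten minutes.

6. Picomoles will be calculated as nM × µL per well × wells/1000. We will add pilots and repeats, then divide by purification recovery to obtain the scaffold order.

If purchasing must precede the pilot, we will provisionally allow 10–20 nM, or 120–240 pmol before extras and losses. This allowance is unmeasured and will be replaced once r is known.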